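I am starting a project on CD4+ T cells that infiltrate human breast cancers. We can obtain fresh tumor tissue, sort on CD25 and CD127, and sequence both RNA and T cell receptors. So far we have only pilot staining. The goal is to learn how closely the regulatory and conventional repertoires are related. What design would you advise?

Collect and analyze three populations: CD25-negative cells regardless of CD127, CD25+CD127-low cells, and CD25+CD127+ cells. Blood conventions would make the last group conventional, but in breast tumors it can resemble activated Tregs and participate in much of their clone sharing. Merging it with conventional cells can overstate relatedness, while discarding it loses a possible intermediate.

If tissue is scarce, index-sort every CD4+ T cell and assign the groups afterward. Use single-cell RNA, because bulk measurements cannot separate a mixture from an intermediate state. Provisionally expect the double-positive cells to express FOXP3, CCR8, LAYN and CTLA4, and verify this against both other groups from the same tumor. Few tumors underpin that expectation, and expression does not prove suppression.

Within each patient, compare every pair using the Morisita–Horn index, 2Σab/(Σa² + Σb²), where a and b are a clone's proportions in the two populations. Also report three-way clones and the share of Tregs with clonemates in each other group. Measure sort purity, since 1–3% contamination can put a dominant clone into another tube at low frequency.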